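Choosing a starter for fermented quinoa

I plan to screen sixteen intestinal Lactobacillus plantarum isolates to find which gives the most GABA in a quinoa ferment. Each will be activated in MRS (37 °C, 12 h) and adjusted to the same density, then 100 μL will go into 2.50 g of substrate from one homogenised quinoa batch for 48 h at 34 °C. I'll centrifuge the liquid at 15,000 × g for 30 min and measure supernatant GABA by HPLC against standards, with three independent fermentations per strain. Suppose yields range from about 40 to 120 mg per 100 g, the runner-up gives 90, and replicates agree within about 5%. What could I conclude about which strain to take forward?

Your best strain makes about 3 mg of GABA per 2.5 g portion, against 2.25 mg for the runner-up, if yields are per substrate mass. That lead of 30 mg per 100 g is about five times your replicate scatter.

Could the quinoa itself produce the gap? It contains some GABA and its own glutamate decarboxylase, which might together contribute a few tens of milligrams per 100 g, as a rough estimate. But every tube gets the same homogenised batch, and a shared background leaves the order unchanged. Even if all of the lowest yield were background, your leaders would stand at 80 and 50. Strains might stimulate the grain's enzymes differently through acidification, but that is part of being a good quinoa starter.

Could glutamate run out? Making 120 mg of GABA takes about 170 mg of glutamate. Dry quinoa holds roughly 2 g of glutamate plus glutamine per 100 g, mostly in protein, so release by proteolysis may limit yield. However, a common ceiling would bunch the best strains together, and yours are well separated. Small differences in lag should also fade, since even a thousandfold expansion needs only ten doublings, roughly 10–20 h of your 48 h.

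Take the 120 mg per 100 g strain forward. It gives the most GABA of the sixteen in this quinoa at 34 °C for 48 h, about a third more than the runner-up. An uninoculated portion would tell you how much GABA inoculation adds, but you don't need it to make this choice.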